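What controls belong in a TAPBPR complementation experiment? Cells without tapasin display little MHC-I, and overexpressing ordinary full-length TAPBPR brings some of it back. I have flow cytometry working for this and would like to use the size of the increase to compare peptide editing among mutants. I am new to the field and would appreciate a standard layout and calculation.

The membrane anchor determines what your controls mean. TN6 is the customary negative because it fails to bind folded MHC-I, and it remains valid for that purpose in vitro. Yet with TAPBPR's own transmembrane segment and tail, it restores surface HLA-A\*02:01 effectively. The inferred reason is chaperoning of immature MHC-I inside the cell. Full-length rescue thus cannot establish editing.

For your comparison, attach the luminal domain to the transmembrane domain of HLA-G, letting it reach the plasma membrane. Wild type then rescues and TN6 does not.

Lay out both proteins in both designs alongside empty vector. Divide each mutant's fluorescence above vector by the corresponding wild type's fluorescence above vector. Look for a high TN6 ratio in the native design and almost none in the fusion. Continued rescue by the TN6 fusion rules out interpreting the signal as editing.

Also measure total and surface TAPBPR, and back up conclusions with purified protein. Support is limited to overexpression in one line with A\*02:01, so rerun these controls whenever cells or allotype change.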